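CD3, the surface badge of a T cell, can end up on a natural killer cell after the two touch in culture. An instrument told to reject everything wearing that badge then throws away genuine killer cells.

Radioactive metal used to follow transplanted cells is just as disloyal. It escapes from the dying ones and collects in bone, where a scanner reports more cells than ever arrived. Either way, a transferable tag confers a false identity.

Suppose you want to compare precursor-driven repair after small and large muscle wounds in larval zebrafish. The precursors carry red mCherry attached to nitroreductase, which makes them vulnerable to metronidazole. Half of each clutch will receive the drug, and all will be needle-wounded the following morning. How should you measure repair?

Here the tag is mCherry, its donors are the killed precursors, and its probable destination is injured muscle. A simple red-fibre tally would overstate repair in treated fish, perhaps more so where more fibres are damaged.

Such wounds can briefly colour existing fibres that no precursor has ever joined, apparently through uptake. Recognising them takes repeated viewing. Photograph the same muscle before injury, within hours and daily for about three days. Discard from the count fibres that began red, along with those that flare early and fade. Keep those acquiring lasting colour, typically from one to two days, but set that window in undrugged fish for each wound size, because larger wounds heal more slowly.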